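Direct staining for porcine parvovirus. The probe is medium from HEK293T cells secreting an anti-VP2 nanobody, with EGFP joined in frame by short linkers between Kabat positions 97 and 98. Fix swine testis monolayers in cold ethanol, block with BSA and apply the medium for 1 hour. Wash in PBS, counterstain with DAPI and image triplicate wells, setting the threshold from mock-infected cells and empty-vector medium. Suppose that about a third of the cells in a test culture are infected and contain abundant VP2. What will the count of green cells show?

The count will most likely be near zero, much like the mock-infected wells, even though a third of the cells contain abundant VP2. The probe is unlikely to bind.

The reason is the position of the EGFP. Could a reporter of about 27 kDa interfere with a nanobody of about 15 kDa? Size alone is rarely a problem, and fusions at the C-terminus usually work because that end points away from the binding surface. Kabat positions 97 and 98, however, lie within CDR3, which spans positions 95 to 102. This loop usually supplies the largest share of a nanobody's antigen contacts, and it often folds against the framework to help stabilise the domain. Inserting roughly 240 residues here splits the loop, changes its shape and puts a bulky barrel where VP2 needs to approach. Short linkers give it little room to move aside. Binding could survive if this nanobody relied unusually little on CDR3, but nothing here suggests that.

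The medium may still be green, because an in-frame EGFP can fold even when the binding site is ruined. Fluorescence therefore says nothing about whether the probe works. Unbound fusion protein will wash away in PBS, leaving DAPI-stained nuclei and background green signal.

The planned controls will not reveal the failure. Mock-infected cells and empty-vector medium are both expected to be negative, and triplicate wells will simply agree with one another. The culture could then be wrongly scored as uninfected.

Rebuild the probe with EGFP after the end of framework 4, joined by a flexible linker such as (GGGGS)3. Test it on known infected cells alongside an established anti-PPV antibody. With a working probe, roughly a third of the cells should be green, with much of the staining in their nuclei.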